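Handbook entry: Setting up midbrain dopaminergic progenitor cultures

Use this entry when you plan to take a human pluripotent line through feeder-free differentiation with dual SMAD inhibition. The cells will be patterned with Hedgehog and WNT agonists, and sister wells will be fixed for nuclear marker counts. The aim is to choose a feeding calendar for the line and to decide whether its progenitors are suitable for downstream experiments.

The FOXA2 percentage can reach its plateau while EN1 is still low. In at least one human line, continued purmorphamine gives far more EN1-positive cells on day 13 than early withdrawal, about half the culture, although FOXA2, LMX1A and OTX2 remain equally widespread.

1. If the line already has a protocol, stain its normal harvest for all four markers. Leave the calendar alone if EN1/LMX1A co-expression is high, since extension has no established value there.

2. For a new protocol, add 2 µM purmorphamine and 100 ng/mL SHH (C25II) on day 1. Avoid day 0, which in a related schedule lowers LMX1A or, with early WNT activation, makes batches more variable.

3. **Keep purmorphamine until patterning ends, however good FOXA2 looks.** This is the key step. Retaining SHH too adds EN1 transcripts but leaves the day 13 positive fraction similar.

4. To go beyond half, keep both agonists to day 16. Give CHIR99021 at 0.8 µM from day 0 and 7 µM on days 11 to 16, with 100 ng/mL FGF8b from day 9. Together these give about 90% EN1/LMX1A double-positive cells in the few lines where the schedule is established. The doses assume Neurobasal/B27 without KnockOut serum replacement, so retitrate CHIR99021 if you include it.

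5. If an existing protocol is low only in EN1, split one differentiation between usual withdrawal and continuous 2 µM purmorphamine. Change nothing else, because you need to learn whether this line responds to the extension itself.

6. On day 16, divide EN1/LMX1A double-positive cells by total nuclei. This reveals differences that FOXA2 misses.

7. If extension does not help, keep the old withdrawal, harvest on day 16 and adjust the CHIR99021 boost if EN1 is still low. If it wins with FOXA2 and OTX2 intact, confirm it in two more differentiations and enter it as the line's standard calendar.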